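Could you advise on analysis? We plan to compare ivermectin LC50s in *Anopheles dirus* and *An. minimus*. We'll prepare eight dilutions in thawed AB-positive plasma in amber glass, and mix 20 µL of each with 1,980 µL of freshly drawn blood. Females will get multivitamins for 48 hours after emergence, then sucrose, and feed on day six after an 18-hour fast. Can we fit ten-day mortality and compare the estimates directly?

A direct comparison can fail when a shared preparation affects two organisms differently, since part of the gap then belongs to the method. Your mention of plasma made me check. Fed in place of blood, it lowers ivermectin's lethality to *An. dirus* and raises it to *An. minimus*, and no one has explained why.

However, yours is only the diluent. The mosquitoes receive 99% fresh whole blood, which is the standard meal. Your vitamins also end early enough to avoid most of the LC50 inflation that extended feeding causes in *An. dirus*.

So use the ordinary analysis, with no meal correction. For each species, fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is meal concentration, b is estimated baseline mortality and h is the slope. Then report the ratio of the LC50s with its confidence interval.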